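A detector attributes to the reporter anything that alters light in its channel, including the specimen's own pigments. When a mouse starts running, calcium imaging through its skull can show a quick brightening that resembles neural activation. It also occurs with a calcium-insensitive protein, possibly because vessels constrict and leave less blood to absorb light. A plausible pattern therefore doesn't identify its source.

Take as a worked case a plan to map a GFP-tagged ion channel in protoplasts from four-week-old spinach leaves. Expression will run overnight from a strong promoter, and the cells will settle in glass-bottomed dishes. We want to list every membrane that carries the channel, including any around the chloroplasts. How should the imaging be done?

Here the interference comes from chloroplasts, whose tidy outlines can be as persuasive as a well-timed rise. They emit light of their own, so the list risks gaining a false entry, and the remedy is to distinguish emitters.

With routine GFP settings, chloroplast autofluorescence can trace a green rim resembling the envelope, although chlorophyll emits mainly red. Begin with untransfected cells at matched settings. Then record green-channel lifetimes from the rim, the chloroplast interior and an unambiguously GFP-labelled membrane. Expect about 2–3 ns for GFP and usually less for background, taking references from your own cells. Without lifetime hardware, unmix spectra against GFP and unlabelled chloroplasts. List the envelope only after the rim is identified as GFP and markers distinguish it from neighbouring membranes.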